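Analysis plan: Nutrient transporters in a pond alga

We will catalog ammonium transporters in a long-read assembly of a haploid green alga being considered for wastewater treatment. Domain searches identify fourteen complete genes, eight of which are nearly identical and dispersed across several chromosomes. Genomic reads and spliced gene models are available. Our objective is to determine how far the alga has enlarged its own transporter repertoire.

Annotation counts a gene once per integrated copy of any virus carrying it, even when introns and conserved motifs make it look native. Before accepting eight paralogs, we will therefore extend their shared flanks into a complete repeat consensus and search it for viral polymerase and capsid genes. We will calculate element copy number as nonoverlapping matched length divided by consensus length, compare it with eight, and verify each gene's location. Virus-borne transporters will be reported separately. How often this inflates algal counts is unknown, so these checks will decide.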